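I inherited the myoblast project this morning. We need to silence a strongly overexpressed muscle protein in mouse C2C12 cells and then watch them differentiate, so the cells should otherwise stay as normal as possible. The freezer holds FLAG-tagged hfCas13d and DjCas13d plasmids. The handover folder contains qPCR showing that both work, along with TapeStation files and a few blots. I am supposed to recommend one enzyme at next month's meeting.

My first impulse is to open the TapeStation files and cross off anything with fragments under 28S. I must resist that, even as a preliminary filter. Those fragments may just reflect what CasRx derivatives like to cut. I could end up discarding hfCas13d for an occasional band and keeping DjCas13d, which can leave rRNA whole while shifting hundreds of genes. Integrity scores will not rescue me, and neither will asking whether Cas13 depletes itself.

What I need is an innocent transcript whose output I can follow when the enzyme is activated.

First, I will put both enzymes into one backbone with a separate mCherry cassette. They get identical spacers against our most abundant intended target, each on its own direct repeat, plus their own non-targeting controls. I will transfect four wells per condition.

At 48 hours, I will measure knockdown and photograph mCherry without changing the exposure. The deciding number is background-subtracted red signal with the targeting guide divided by the same enzyme's non-targeting signal. If knockdown is comparable, whichever stays nearer one gets my recommendation. I will check the gap with the enzyme-by-guide term of a two-way ANOVA.

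Next comes dose, because equal DNA can give severalfold different protein levels. I will blot FLAG from the control wells. If the enzyme that dims mCherry more is also less abundant, overexpression cannot be its excuse. Otherwise, I will replace some of its plasmid with filler DNA and rerun.

I anticipate choosing hfCas13d, but the evidence covers few cell types, and I cannot assume it extends to myoblasts. Since the project depends on this, I will request triplicate RNA-seq against each enzyme's control, counting genes that move at least 1.4-fold either way at adjusted p below 0.1. Those counts will include secondary responses. Moving to a weak target or viral delivery would mean checking again.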